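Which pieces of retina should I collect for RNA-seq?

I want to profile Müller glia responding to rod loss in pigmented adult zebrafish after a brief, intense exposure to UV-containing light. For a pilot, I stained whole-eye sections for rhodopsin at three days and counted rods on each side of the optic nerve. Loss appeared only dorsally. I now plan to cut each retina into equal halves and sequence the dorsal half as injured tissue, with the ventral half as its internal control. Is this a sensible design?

Remap the pilot first, because your control half could contain most of the rod lesion. The nerve head sits ventral to the retina's center. Light damage forms a narrow horizontal band that can lie above the nerve while falling mostly below the cut you intend to make.

On your existing sections, trace the retina from ventral margin to dorsal margin. Call that length L, so that an equal cut falls at L/2. Find where rhodopsin is reduced by at least 50% against matching positions in unlesioned eyes, and record the start and end of that stretch as a and b. The ventral piece would contain max(0, min(b, L/2) − a) of lesion, and the dorsal piece max(0, b − max(a, L/2)).

If the band straddles the cut, neither piece is uninjured. Collect a strip containing the band, and use the same strip from unlesioned fish as your control. Map each cone subtype too, since UV and blue cone loss can reach well beyond the rod lesion and provoke glial responses there.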